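Anyone training rats to take nicotine would assume that an animal with no preference for the drug lever after initial training hasn't got the habit. I read, though, that some take substantial doses and begin choosing correctly later, when doses cost more presses. Possibly, random pressing had been rewarding enough.

I also read about spotting antibiotic onto a lawn of mutant E. coli. Resistant colonies normally show in the clear zone within two days. Under sulfonamides they grow so slowly that the plates need about a week.

In both, the usual judging day belongs to the fast responders, and latecomers get written off. Now for my own job.

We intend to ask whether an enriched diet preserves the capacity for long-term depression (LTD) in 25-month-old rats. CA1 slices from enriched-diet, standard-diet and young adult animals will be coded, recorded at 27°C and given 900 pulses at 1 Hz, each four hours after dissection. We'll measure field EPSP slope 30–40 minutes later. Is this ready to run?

My four-hour mark is the two-day plate reading, and the aged slices are the late colonies or late-choosing rats. I'd expect the standard-diet group to look more impaired than it ultimately is. A diet that only hastened responsiveness after slicing could then seem to preserve capacity. Unlike a plate, a slice can't simply be read again later, because the relevant interval ends at the train.

So the timing needs changing. LTD at 1 Hz develops over hours after dissection, more slowly with age. Aged slices give half the adult amount or less at four hours, but nearly as much at six, so matching times won't protect me.

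I'll hold slices at 28–30°C and start trains at 5–7 hours, about two slices per rig, balanced across groups. The diet's effect on timing is unknown, so I'll first pilot earlier and later trains to check that all three groups have plateaued.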